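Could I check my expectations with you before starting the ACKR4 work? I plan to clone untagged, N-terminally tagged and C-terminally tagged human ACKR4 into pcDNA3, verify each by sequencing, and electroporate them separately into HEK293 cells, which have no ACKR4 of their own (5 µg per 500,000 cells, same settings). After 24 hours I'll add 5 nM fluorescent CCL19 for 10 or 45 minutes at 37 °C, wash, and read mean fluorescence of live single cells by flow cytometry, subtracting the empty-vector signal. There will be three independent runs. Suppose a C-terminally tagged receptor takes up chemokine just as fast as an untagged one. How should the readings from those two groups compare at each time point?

Let's imagine we finish with a convincing difference between the groups, despite correct sequences and a low empty-vector signal. Working backwards, what could we have missed? Mean fluorescence depends on how many cells express ACKR4 and how much reaches their surface, as well as on uptake per receptor. None of our controls measures abundance, so unequal expression could masquerade as a tag effect.

How large would that need to be? To produce a twofold gap, we would need roughly twice as much working receptor in one group, consistently across runs. Here we have the same vector, promoter, DNA dose, cells and electroporation settings. A typical small C-terminal tag barely changes plasmid size and leaves translation initiation and membrane insertion alone. Plasmid quality and electroporation might shift readings by roughly tens of percent, but nothing given points to a large, consistent bias. A tail tag could alter recycling, but recycling is part of sustained uptake, which we are supposing is unchanged. Surface staining with an ACKR4 antibody would be useful if an unexpected gap appeared.

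We should therefore expect the C-terminally tagged and untagged groups to give about the same background-subtracted fluorescence at 10 minutes, and again at 45 minutes, with a ratio near one within run-to-run scatter. Both should be clearly positive at 10 minutes and higher at 45 as chemokine accumulates, although not necessarily 4.5 times higher.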